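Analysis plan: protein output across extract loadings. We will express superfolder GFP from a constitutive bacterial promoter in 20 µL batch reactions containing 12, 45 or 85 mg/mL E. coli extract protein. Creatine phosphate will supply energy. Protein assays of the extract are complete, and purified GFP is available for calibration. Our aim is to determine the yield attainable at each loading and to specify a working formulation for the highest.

The conventional design would hold the premix constant and optimize only magnesium. That would understate what 85 mg/mL can produce, perhaps severalfold, because denser extract has a higher nucleoside triphosphate (NTP) optimum.

NTP dose will therefore be a second factor. Every loading will receive 1×, 2× and 3×, with 1× comprising ATP and GTP at 1 mM each and CTP and UTP at 0.67 mM each. We will add 1.5× at the middle loading, which may need less than double, and go toward 6× wherever the top dose performs best. Added magnesium will begin at about 14 mM and be refined around each optimum, allowing for carryover and nucleotide binding.

The outcome will be GFP concentration from the fluorescent band of unboiled samples on SDS-PAGE, calibrated on the same gel to exclude autofluorescence.

Our primary analysis will examine whether the best dose shifts upward with loading. We will not average NTP effects across loadings, since doses that help concentrated extract inhibit dilute extract. We anticipate yields approaching the 12 mg/mL reference. Because support for these doses is narrow, independent days will serve as replicates.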